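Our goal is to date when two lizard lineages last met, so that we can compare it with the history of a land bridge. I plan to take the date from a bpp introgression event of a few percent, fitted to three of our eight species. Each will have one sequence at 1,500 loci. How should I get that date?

Your loci inherit varied genealogies, and a weak transfer touches very few, so bpp infers it against whatever background you specify. With single sequences, changing the species or other modelled events can erase or create decisive support. This is documented for one Drosophila coding-data event, and your date needs checking against that risk.

Compare three, about five and all eight lizards, fitting the larger sets with and without other major gene flow. Date the contact only if every version supports it. If they conflict, leave it unresolved and keep it out of the land-bridge argument.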